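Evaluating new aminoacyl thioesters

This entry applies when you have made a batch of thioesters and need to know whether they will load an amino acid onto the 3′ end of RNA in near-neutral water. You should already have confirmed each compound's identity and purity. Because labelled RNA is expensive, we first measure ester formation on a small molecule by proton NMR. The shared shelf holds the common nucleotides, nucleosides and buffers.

1. **Take unprotected adenosine as the acceptor.** This choice matters most. It reacts much like RNA's diester-linked end, and its 5′-hydroxyl takes up little donor. AMP, ADP and ATP look more realistic but invite false negatives, probably because their extra charge lowers the diol's acidity.
2. Combine 20 mM acceptor, 200 mM thioester and 0.5–1 M MES at pH 6.5 and room temperature. Cure poor solubility by going to 2 mM nucleoside. Keep the amine free, as N-acylated donors fail.
3. Follow the reaction for a day or more, because it is slow. Report the combined 2′-, 3′- and bis-ester H1′ integrals as a fraction of all adenosine species.
4. Include 2′-deoxy and 2′,3′-dideoxy controls, whose near inactivity confirms diol selectivity.
5. Run one AMP reaction too. Outside results are mixed, so verify the penalty under your conditions.
6. Validate hits on labelled duplex RNA, since pairing shields internal hydroxyls and close rankings can shift. Use cold denaturing gels near pH 5 to keep the esters intact, with a 3′-phosphate strand as the negative control.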